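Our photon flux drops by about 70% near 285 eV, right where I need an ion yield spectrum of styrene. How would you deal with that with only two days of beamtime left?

I would keep measuring and normalise carefully. The dip is almost certainly carbon on the optics, and 30% of the flux is usually ample for styrene's strong resonance near 285 eV. Cleaning and realignment could consume both days.

Record the flux on a photodiode with the gas off, before and after the sample scans, using identical slits and polarisation. Cover about 280 to 300 eV, with 20 to 50 meV steps and triple the dwell through the dip. Subtract dark current and ion background, scale both signals to ring current, then divide yield by flux. Avoid relying on a gold mesh unless freshly coated, since it carries carbon too.

The main traps are energy drift and second-order light, whose share grows in the dip. Record the mesh signal simply to align scans by the dip, and ask the beamline scientist for the best order suppression setting. Calibrate on the carbon dioxide resonance at 290.77 eV.

Spend the first hour testing the procedure on argon, whose normalised yield should be smooth here. If structure remains, improve order suppression or ask whether the beam can be moved to a cleaner patch of mirror. Argon yield divided by its known cross section also serves as a flux curve if you have no diode.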